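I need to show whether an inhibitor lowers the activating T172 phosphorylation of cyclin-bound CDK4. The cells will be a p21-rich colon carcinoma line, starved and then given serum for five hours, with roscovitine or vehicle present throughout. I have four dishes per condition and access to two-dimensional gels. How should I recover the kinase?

A cyclin antibody is the obvious choice, though it collects several kinds of complex. If treatment moves active enzyme from one kind to another, the pooled signal can hold steady while one kind loses out. That is probably why, after palbociclib, T172 phosphorylation falls in p21 pull-downs yet persists in cyclin D1 pull-downs.

To mislead me, though, the treatment would have to leave phosphorylated CDK4 on the cyclin. Mine is roscovitine, and sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in cyclin pull-downs too.

So the ordinary method will do. I'll precipitate cyclin D1, resolve CDK4 in two dimensions, and compare the most acidic, phosphorylated form as a fraction of total CDK4 between drug and vehicle.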